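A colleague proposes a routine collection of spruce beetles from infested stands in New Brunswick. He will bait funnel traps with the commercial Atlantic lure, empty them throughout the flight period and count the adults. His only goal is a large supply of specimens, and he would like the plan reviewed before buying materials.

The schedule is fine, but his lure would yield only about a quarter or less of what he could collect. In these stands, MCOL with seudenol and spruce terpenes attracts severalfold more spruce beetles while trapping far fewer *Thanasimus dubius*, a predator. The mechanism remains open, and another region would call for a local comparison. I recommend approval with one change: replace the lure with racemic MCOL and racemic seudenol, each at 2 to 4 mg daily, and terpenes at 120 to 130 mg daily, rated at 25°C, without frontalin.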